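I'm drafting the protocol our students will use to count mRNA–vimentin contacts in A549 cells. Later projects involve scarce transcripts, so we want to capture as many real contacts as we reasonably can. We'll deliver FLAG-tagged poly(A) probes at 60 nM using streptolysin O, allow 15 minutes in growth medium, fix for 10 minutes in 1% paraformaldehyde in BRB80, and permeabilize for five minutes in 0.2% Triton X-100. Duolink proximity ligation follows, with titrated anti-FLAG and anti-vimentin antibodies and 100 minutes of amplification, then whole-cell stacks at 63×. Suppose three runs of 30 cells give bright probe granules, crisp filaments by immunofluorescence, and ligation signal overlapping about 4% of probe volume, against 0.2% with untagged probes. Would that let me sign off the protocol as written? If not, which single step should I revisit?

A signal of 4% against 0.2% is twentyfold over background, so I would believe that ligation depends on the tag. But my aim is to capture as many real contacts as possible, and that ratio says nothing about how many I missed. I also can't call 4% low, because I don't know the true fraction. I need to ask where contacts could disappear while all these controls still looked good.

Delivery seems an unlikely culprit, since the granules are bright and the readout is normalised to probe volume. The antibodies have been titrated. A hundred minutes is the standard amplification, and extending it would mostly enlarge and merge existing spots, inflating overlap without finding new contacts. Whole-cell stacks take care of signal outside a single focal plane. Fifteen minutes of recovery is short, but crisp filaments give me no reason to suspect a disturbed network.

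Fixation is harder to dismiss. BRB80 is designed to preserve microtubules and offers no particular advantage for vimentin, while ten minutes in 1% paraformaldehyde is light crosslinking to precede Triton. Vimentin filaments resist detergent even without fixation, so their crispness can't tell me whether loosely attached messenger particles stayed on them. Bright granules show only that some RNA remained. I could therefore be losing contacts without seeing any sign of it. Gentler permeabilization might help, but the Triton step is ordinary, and what survives it depends largely on the fixation.

Could I simply prescribe stronger fixation? More crosslinking might retain more RNA, but it can also mask epitopes. Methanol often exposes vimentin well, but may retain RNA differently. I can't predict the winner, and a loss that is tolerable with abundant poly(A) RNA could leave a scarce transcript uncountable.

I am confident these results would not establish sensitivity, though the loss itself is only a risk. I would hold off signing and revisit fixation, comparing the present condition with 4% paraformaldehyde in PBS and with cold methanol, each with its own untagged control. I would adopt whichever gives the most ligation spots per cell above background while preserving probe signal and filament structure.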